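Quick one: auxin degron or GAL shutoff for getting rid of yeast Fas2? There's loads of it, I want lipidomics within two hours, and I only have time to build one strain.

Go with the degron. Fas2 is stable, so GAL shutoff needs several generations to dilute it, and the carbon switch itself changes lipids.

Tag the C terminus in a strain already carrying OsTIR1(F74G), or use a cassette delivering both, and add 1 to 5 µM 5-Ph-IAA. Such an abundant protein may clear slowly, so blot at 30, 60 and 120 minutes first. ADH1-driven TIR1 is enough, as the stronger TDH3 promoter is unlikely to help and can increase loss before treatment. Use medium without fatty acid supplements and include a vehicle control.

If depletion is incomplete, cerulenin at about 10 µg/ml inhibits fatty acid synthase within minutes and needs no new strain.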